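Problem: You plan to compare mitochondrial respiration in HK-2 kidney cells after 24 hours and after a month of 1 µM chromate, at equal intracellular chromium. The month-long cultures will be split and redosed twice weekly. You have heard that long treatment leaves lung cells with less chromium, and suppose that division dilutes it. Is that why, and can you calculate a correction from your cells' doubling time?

A correction based on doubling time could label two groups as matched when their chromium differs. The drop itself is real: passaged A549 cells on 1 µM chromate level off at around a third of their 24-hour concentration, despite redosing. The explanation is much less secure. Dilution by division is plausible, but so are effects of culture density or time since feeding. Kidney cells may also show a different gap, or none.

Remedy: Expose HK-2 cells on your intended schedule for two weeks and sample weekly. Include untreated cells and a 24-hour treatment at 1 µM. Divide each chromium amount by total cell volume, which is the count times the mean volume.

If the long exposure gives less, try an acute dose of 1 µM multiplied by the chronic level over the acute level. Check whether it lands on target by measuring chromium at that dose and at flanking doses in similarly grown cultures. Leave doubling time out of the calculation, and run the respiration assay at the dose interpolated from those measurements.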